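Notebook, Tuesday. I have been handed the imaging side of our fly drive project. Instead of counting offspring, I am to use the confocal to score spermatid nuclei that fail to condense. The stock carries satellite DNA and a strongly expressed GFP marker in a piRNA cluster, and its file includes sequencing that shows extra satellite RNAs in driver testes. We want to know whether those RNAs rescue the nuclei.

Ordinarily I would image this stock against its parent and take equal damage to mean no rescue. But the promoter running GFP could disturb the cluster, giving me plenty of reads from RNAs that do nothing. A microscope would be fooled just as a progeny count would, however many cysts I scored. The evidence is only one construct in one cluster, so I need to see what ours does.

My first job is therefore a GFP-free derivative. If the map shows flanking loxP sites, I will cross Cre in and back out. Otherwise I will edit the marker away. PCR must show marker loss with the satellite retained.

Then I will image parent, GFP line, and derivative in a matched background, sequence small RNAs from each, and base my verdict on the derivative.

I also want the endogenous satellite turned up. Kipferl mutants might do it, though other repeats will change too. Their images count as support only if replicate testis libraries from the very genotype I mount show the small RNAs rising. Rescue there and in the derivative alone would point to masking by the marker.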